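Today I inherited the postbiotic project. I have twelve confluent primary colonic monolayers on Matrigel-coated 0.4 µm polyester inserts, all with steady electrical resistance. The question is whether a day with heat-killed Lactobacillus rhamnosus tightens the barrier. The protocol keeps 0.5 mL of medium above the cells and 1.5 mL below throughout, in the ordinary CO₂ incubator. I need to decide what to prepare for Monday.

Will the support hold? I would worry at an anaerobic air-liquid interface, where sheets on these inserts develop holes and can detach once live bacteria arrive. There I would need 8 µm polyester carrying an anchored, dried collagen I film under the Matrigel. But my cells stay beneath half a milliliter of oxygenated medium, and the standard membrane suits submerged culture. I will keep these inserts, assign six to treatment and six to vehicle, and compare each well's blank-corrected resistance with its own baseline.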